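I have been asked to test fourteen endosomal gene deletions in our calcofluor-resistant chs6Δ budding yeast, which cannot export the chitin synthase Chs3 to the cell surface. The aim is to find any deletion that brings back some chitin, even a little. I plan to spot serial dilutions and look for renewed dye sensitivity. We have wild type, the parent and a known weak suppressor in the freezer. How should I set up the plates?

I should spot everything on synthetic complete (SC) medium with 50 µg/mL calcofluor, alongside YPD with the same dose and dye-free plates of each. A strain with partly restored chitin can look fully resistant on YPD, so that medium alone could lose the deletions I want. SC can reveal them, although the reason isn't established, and I should expect only partial inhibition.

To keep the dye from precipitating, I will add 0.7 M KH2PO4, pH 7.0, to 10% of the SC's final volume. All three control strains go on every plate.

Simply doubling the dye in YPD is a poor shortcut, since limited evidence suggests that 100 µg/mL can inhibit a trafficking mutant with no extra chitin. The best conditions may also depend on our background and recipe. Extra plates are cheap, so I will pour both media at 0, 50 and 100 µg/mL and score at the lowest dose that separates the weak suppressor from the parent. Wherever plates disagree, and before I claim a suppressor, I will measure chitin.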